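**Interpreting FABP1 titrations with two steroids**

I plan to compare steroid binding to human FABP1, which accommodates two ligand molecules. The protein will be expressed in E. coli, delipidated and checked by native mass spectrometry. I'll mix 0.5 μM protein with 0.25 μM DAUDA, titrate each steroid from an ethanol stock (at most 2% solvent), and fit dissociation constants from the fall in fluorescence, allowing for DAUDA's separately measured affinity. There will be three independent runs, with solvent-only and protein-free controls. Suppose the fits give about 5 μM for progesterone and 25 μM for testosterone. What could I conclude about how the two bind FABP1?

Your signal reports how much DAUDA is bound and how brightly it fluoresces in its surroundings. Converting a fall into a steroid Kd assumes that each binding event ejects the probe. With FABP1, that is a substantial assumption: the cavity holds two ligands, and with twice as much protein as DAUDA, most probe-bearing molecules have room for another. A steroid could settle beside DAUDA and dim it by shifting its position or exposure to water. It could also bind with little optical effect.

Either would matter on the scale of your fivefold difference. If DAUDA stays bound, correcting for competition applies the wrong model. If one steroid enters silently and only displaces the probe at higher concentrations, the fit misses its tighter binding. The two steroids need not behave alike, and your solvent and protein-free controls would look normal throughout. Checking the delipidated protein by mass spectrometry doesn't reveal which complexes form during titration.

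Could the fall occur without any binding? These steroids absorb very little at DAUDA's excitation wavelength, so inner filtering should be negligible, and your controls cover ethanol and direct effects on free dye. Some interaction with the protein is therefore the likeliest explanation, provided the steroids stay dissolved.

You could conclude that both probably bind FABP1, and that progesterone perturbs DAUDA fluorescence at roughly fivefold lower concentration. Report 5 and 25 μM as apparent constants, since they don't establish displacement, a shared site, stoichiometry or a fivefold difference in intrinsic affinity. To go further, record full emission spectra and repeat at several DAUDA concentrations. Simple competition should approach the free-DAUDA spectrum and give an unchanged corrected Kd, whereas a residual plateau or shifted bound spectrum suggests co-binding. Native mass spectrometry of the mixtures could reveal the ternary complex, and a probe-free titration by NMR or calorimetry would test the affinity ranking.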